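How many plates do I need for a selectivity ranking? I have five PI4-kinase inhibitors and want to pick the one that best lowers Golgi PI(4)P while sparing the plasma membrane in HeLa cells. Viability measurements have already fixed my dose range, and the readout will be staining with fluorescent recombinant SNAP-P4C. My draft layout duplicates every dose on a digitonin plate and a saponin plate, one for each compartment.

Recombinant SNAP-P4C reveals Golgi, plasma membrane and endosomal PI(4)P within one cell. Paired detergents are an antibody requirement, and here they would mix preparation differences into your ranking. Spend the second plate on replication.

Use 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde) for 20 minutes. After quenching, apply 500 nM probe in 0.5% saponin and 5% BSA for 45–60 minutes on ice, wash cold and post-fix. Rank by the fall in per-cell Golgi-to-surface intensity, checking that surface signal holds. This index is only relative, so validate it with PI4KIIIβ-IN-10.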